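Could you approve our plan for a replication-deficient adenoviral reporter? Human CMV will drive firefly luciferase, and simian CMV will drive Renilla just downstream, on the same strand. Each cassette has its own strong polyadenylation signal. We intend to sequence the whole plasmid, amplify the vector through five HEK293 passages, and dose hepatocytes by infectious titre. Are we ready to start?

Readthrough is the usual objection to tandem cassettes, but your separate polyadenylation signals should deal with it. My concern is that the two promoters are relatives, making an imperfect direct repeat. Repeats can join during genome copying and excise everything in between. Here you would lose firefly, while the deleted vector would still grow and make Renilla. Neither plasmid sequence nor titre would warn you, and you could greatly overestimate the firefly dose.

Please change the design first. Simian CMV is no safe substitute for a second human copy. Even at about 61% identity, probably through short matching patches, the pair can remove nearly all of the upstream gene in three passages. Put Renilla under human EF1α, and make sure the polyadenylation signals differ. At passage five, measure firefly and backbone copies by digital PCR, and divide the firefly/backbone ratio in the vector by that in the plasmid. Treat the result as an upper limit on the intact fraction, and rebuild if the loss is substantial.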